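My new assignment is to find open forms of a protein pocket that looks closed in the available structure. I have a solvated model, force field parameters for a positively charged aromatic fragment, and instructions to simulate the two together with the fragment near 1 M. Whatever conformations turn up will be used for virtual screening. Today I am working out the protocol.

Ordinarily I would trust like charges to spread the fragments out, but counterions screen that repulsion, and stacked rings could leave my pocket short of probes. The evidence covers just one probe and force field, so I'll look for lasting clusters in an unmodified run. If they appear, each ring gets a neutral dummy site at its centre. Those sites will feel only one another, through a Lennard-Jones potential with ε = 0.0001 kcal/mol and Rmin = 12 Å. I'll keep frames only after the ring-centre distribution has lost its stacking peak.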